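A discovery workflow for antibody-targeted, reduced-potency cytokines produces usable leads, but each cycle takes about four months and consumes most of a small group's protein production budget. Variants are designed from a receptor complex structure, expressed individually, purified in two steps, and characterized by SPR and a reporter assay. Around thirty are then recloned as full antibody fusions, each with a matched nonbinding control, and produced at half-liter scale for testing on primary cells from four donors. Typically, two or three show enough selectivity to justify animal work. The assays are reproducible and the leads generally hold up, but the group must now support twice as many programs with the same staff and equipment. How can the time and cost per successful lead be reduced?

The biggest saving is to test selectivity earlier, in the final fusion format and at small scale. Currently, about sixty half-liter preparations yield two or three leads, largely because free-cytokine potency and single-chain SPR predict targeted selectivity poorly.

1. Clone variants directly into a standard fusion vector, eliminating the free-cytokine stage and recloning. Span a wide range of attenuation, favoring the interface that first binds the cell.
2. Express in 2 to 4 mL deep-well cultures, purify with protein A beads, and check concentration and aggregation. Tens of micrograms are enough.
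3. Run dose responses on matched target-positive and target-negative reporter cells, ranking by selectivity and maximum response. Competition with parent antibody can replace individual nonbinding controls here. Alongside, compare binding with the wild-type fusion by flow on target-negative cells carrying the complete receptor. Favor variants that bind poorly but still signal at high doses, since another anchor may add little to one that already binds.
4. Test the best eight to ten on two donors, ideally reading target and bystander cells in the same well by phospho-flow.
5. Reserve scale-up, polishing, matched controls, SPR and four-donor testing for about four finalists.

That cuts large preparations from sixty to about eight, and could plausibly halve the cycle. For programs sharing a cytokine, reuse a panel of six to eight characterized variants on each new antibody.

Before switching, run one completed campaign blind through the small-scale process, including its failures, and check that the known leads rank near the top. If they don't, screen directly on one donor's cells, since reporter lines with excess antigen or receptor can distort selectivity. Lost cell binding may not predict rescue for every cytokine, so check that in the same run before using it to discard variants.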